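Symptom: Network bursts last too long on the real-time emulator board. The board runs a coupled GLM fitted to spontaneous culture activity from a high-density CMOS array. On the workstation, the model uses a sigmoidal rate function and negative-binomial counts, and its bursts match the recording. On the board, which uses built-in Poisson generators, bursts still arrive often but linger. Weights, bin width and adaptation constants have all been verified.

Suspect the sampler. Negative-binomial variance, λ + λ²/r for mean λ and shape r, exceeds Poisson variance mostly during bursts. With drive saturated, the extra zeros appear to shut bursts down, so removing them prolongs activity.

Keep the weights. For each channel and time step, multiply λ by an independent Gamma(shape r, scale 1/r) draw before the Poisson generator. This restores the fitted distribution. Avoid a Poisson refit, which tends to make bursting very sparse. The mechanism is only tentatively established, so confirm it by swapping samplers on the workstation.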